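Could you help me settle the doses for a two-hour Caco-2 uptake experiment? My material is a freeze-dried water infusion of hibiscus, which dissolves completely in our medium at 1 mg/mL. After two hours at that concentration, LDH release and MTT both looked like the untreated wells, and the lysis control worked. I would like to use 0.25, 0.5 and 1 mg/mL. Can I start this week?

Rejecting your lower doses out of hand would mean guarding against a problem your preparation lacks. A clean top dose can mislead when an ethanolic extract precipitates in medium, possibly removing harmful constituents that stay dissolved at lower doses. Your infusion dissolves completely at the highest concentration, so diluting it simply lowers exposure, and the usual inference is reasonable. Go ahead with all three doses for two hours. Include untreated and fully lysed wells, and measure LDH in the uptake medium as routine confirmation that the membranes stayed intact.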